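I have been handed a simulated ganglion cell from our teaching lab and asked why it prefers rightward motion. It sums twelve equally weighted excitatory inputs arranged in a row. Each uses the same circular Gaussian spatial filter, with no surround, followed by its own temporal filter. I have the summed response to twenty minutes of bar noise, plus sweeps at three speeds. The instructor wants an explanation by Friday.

A hasty verdict that the summed recording is inadequate would cost me twelve needless maps. Pooling misleads when inputs might differ in size, orientation or surround, which can create selectivity without marking the cell's map. These inputs share one spatial filter and weight, leaving only kinetics, so the usual analysis will do. I will average the response after bar onset at each position in 20 ms bins and look for tilt, expecting slow responses on the left and fast ones on the right. Then I will check that the map predicts the sweeps.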